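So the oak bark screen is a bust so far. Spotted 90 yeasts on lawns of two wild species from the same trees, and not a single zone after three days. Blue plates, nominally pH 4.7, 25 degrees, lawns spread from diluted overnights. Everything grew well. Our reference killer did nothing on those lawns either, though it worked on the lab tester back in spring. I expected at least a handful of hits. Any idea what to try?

My best bet is that those two lawns are insensitive, since killers often have narrow ranges and neighbours may be resistant. However, without a working positive control, you can't yet separate that from an assay problem.

Before repeating all 90, spot the reference killer, fresh from the freezer, on the lab tester and both wild lawns. Use the same plate batch, at both 20 and 25 °C, with your usual lawn and a tenfold lighter one. If only the tester gives zones, the wild lawns are resistant to killing by that strain. If cooling or thinning brings zones out, use those conditions, because many toxins are heat sensitive and heavy lawns hide weak killing.

If even the tester shows nothing, check the actual agar pH with a surface electrode or strip, and remake the plates with citrate phosphate buffer at pH 4.5 to 4.7. Should that fail too, get another reference stock, as yours may have lost its virus.

Then rescreen on the lab tester plus a few other species, including Candida glabrata if you can handle it, since it is often sensitive. Use about 100,000 lawn cells per plate, heavy spots and 20 °C, with the reference on every plate. Read daily for a week, and count a blue border without clearing as a candidate. Retry the negatives at pH 4.0.

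Record any that remain as "no killing detected", since a lawn can change shape without dying, though how often is unknown. If that interests you, keep the wild lawns for about two weeks and check any white, raised halos for elongated cells, against distant lawn and a toxin-free spot.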